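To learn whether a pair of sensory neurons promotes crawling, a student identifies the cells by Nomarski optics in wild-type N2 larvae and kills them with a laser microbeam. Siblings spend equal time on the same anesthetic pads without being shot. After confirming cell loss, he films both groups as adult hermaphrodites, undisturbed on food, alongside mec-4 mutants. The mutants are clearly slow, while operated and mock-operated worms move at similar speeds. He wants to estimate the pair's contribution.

Start by writing down what sets each group's speed. Mock-operated worms crawl at W + H, where W is wild-type speed and H is the effect of handling. Operated worms crawl at W + H + K, where K is the effect of the surgery. Their difference is K, which reflects the pair's contribution provided that the cells work normally in the controls and neighboring tissue is spared.

That condition can fail with genetically encoded tools. Touch neurons expressing miniSOG can leave worms slow even in darkness, so both sibling groups may be defective. Experience varies between labs, and users of such strains should check dark carriers against noncarriers.

These worms, however, are plain N2. Their neurons contain no introduced protein, and the controls are already transgene-free. The ordinary comparison is right, with no extra baseline group.

He should therefore calculate K as mean operated speed minus mean mock speed, with a confidence interval accounting for plate and day. The slow mutants show that the assay can detect lethargy. If the interval excludes meaningful slowing, he can report that the pair is not required for normal speed under these conditions.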